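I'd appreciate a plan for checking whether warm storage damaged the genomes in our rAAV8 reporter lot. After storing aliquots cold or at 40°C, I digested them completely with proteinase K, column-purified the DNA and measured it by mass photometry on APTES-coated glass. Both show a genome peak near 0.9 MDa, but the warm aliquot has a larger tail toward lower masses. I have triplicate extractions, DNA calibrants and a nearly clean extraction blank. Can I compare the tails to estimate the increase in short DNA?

Yes, the ordinary comparison is appropriate. Broad low-mass counts become misleading when intact capsids repeatedly bind to and leave bare glass, creating a background that varies with treatment and is missing from blanks. You digested the capsids and purified the DNA before measuring, so that source is absent.

1. Convert contrast to size with calibrants that match your DNA's strandedness, using the same buffer and coating.
2. Fix one window around the intact genome peak and another from your reliable detection limit up to that peak. Apply the same boundaries throughout. If complementary genomes have annealed into a heavier peak, tally it separately and check that its share is similar between samples.
3. Subtract the extraction blank's counts in each window, matching acquisition times.
4. Calculate short/(short + intact) for each extraction, then report the warm-minus-cold difference with its uncertainty across replicates.

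The cold aliquot is a suitable baseline because it accounts for pre-existing short genomes and breakage during extraction. Describe the result as a fraction of detected molecules, since one genome can yield several pieces and the smallest will go unseen.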